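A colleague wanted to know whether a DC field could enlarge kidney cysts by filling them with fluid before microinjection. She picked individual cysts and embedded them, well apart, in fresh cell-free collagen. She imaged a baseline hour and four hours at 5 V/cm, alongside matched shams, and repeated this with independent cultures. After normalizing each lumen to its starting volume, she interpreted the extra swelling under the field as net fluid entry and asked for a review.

Her interpretation is sound. The circumstance that would make me question a volume reading is a dome continuous with a monolayer. A field sets that sheet migrating, which probably makes the rim fail, and the dome can shrink even while fluid is being transported inward. That preparation calls for stalling migration by partial PI3K inhibition and confirming that each dome's surroundings are still.

Her cysts were placed individually in cell-free collagen. They have neither a surrounding monolayer nor a rim attached to one, so this route to a reversed result is absent. A PI3K inhibitor would add a possible effect on transport without removing any confound.

The controls she already has fit the question. Baseline normalization accounts for differences in starting size, the shams account for ordinary growth and time in the chamber, and independent cultures establish repeatability. She should report the field-minus-sham change with its uncertainty, note any burst cysts, and describe the swelling as net fluid entry. She can then proceed to the microinjections as planned.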